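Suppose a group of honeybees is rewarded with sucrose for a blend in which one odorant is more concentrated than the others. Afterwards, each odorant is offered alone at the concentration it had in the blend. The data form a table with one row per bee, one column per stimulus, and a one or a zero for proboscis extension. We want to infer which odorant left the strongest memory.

As a simple model, let a bee respond when m × s(c) exceeds her threshold, where m is memory strength and s(c) is a sensory signal that rises with concentration c. The proportion responding is then F(m × s(c)), where F is the cumulative distribution of thresholds.

At high c, even a small m clears most thresholds. F flattens, and unequal memories give similar proportions. Equalising concentrations cannot fix this while they remain high. We must reduce c until weak memories fall below threshold.

Therefore, give every odorant the same ascending series, starting at least tenfold below the weakest training concentration. Training at 1:10 and 1:100 calls for 1:1000, 1:100 and 1:10, with separation expected at 1:1000.

Since a tiny s(c) also produces zeros, confirm that separate bees can learn and discriminate each odorant at that level. Then apply Cochran's Q and compare components with the blend by McNemar tests at 0.05/k for k comparisons, reporting proportions too.

The tenfold figure rests on limited evidence and does not follow from the model, so pilot it. Dilute further if everything matches the blend, and try an intermediate level if everything collapses.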